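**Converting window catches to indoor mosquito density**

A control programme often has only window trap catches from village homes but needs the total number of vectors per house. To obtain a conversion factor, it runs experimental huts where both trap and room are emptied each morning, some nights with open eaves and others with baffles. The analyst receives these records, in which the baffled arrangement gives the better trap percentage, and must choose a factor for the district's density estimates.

Take the factor from the arrangement that resembles local homes, and examine absolute counts before calling either arrangement better at trapping. With T mosquitoes in the trap and R in the room, the share is T/(T+R) and the conversion factor is its reciprocal. The share can gain about twenty points while T stays level or falls, simply because R falls further. Applying such a share to open-eaved homes would understate their density.

Begin by tabulating T, R and their sum per hut-night under each arrangement. Keep anophelines and culicines apart, since they may respond differently.

Next, estimate the baffled-to-open ratio of each count with a confidence interval, for example by negative binomial regression accounting for hut, sleeper and date. The ratio for T shows whether the trap caught more. A significant change in the share cannot show this, even with full rotation.

Then divide the pooled trap ratio by the pooled room ratio. The result is the odds ratio of the share, and its two components reveal which count drove the change.

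Let that pattern set the conclusion. A larger trap catch with a steady or growing total is consistent with diversion of mosquitoes from the eaves. A smaller room catch without a trap gain demonstrates no improvement in capture. If the total also drops despite the obstructed exits, restricted entry is a possible cause, though entry itself was not measured. Inspect percentages based on control huts likewise if those huts were also modified.

Finally, divide village trap catches by the share from the matching arrangement, carrying its uncertainty through. State that the estimate leaves out mosquitoes that escaped uncounted.

The evidence for this baffle effect is thin, and results elsewhere are mixed. Verify the factor with paired trap and room collections in a sample of local homes.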